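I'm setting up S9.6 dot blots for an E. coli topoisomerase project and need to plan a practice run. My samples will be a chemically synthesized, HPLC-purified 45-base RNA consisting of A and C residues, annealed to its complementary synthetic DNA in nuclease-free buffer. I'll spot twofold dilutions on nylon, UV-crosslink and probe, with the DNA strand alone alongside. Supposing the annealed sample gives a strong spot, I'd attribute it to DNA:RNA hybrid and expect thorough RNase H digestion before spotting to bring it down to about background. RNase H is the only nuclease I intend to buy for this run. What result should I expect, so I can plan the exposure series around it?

The standard expectation is that RNase H destroys the RNA in a hybrid and the S9.6 signal disappears. The most plausible way for a strong spot to survive is that S9.6 also binds double-stranded RNA, which RNase H leaves intact. That is a real difficulty with cellular extracts, but an RNA containing only A and C has no G or U with which to form an ordinary duplex. Chemical synthesis also avoids the complementary byproducts of in vitro transcription, so there is no credible source of double-stranded RNA here.

The DNA strand is the next candidate. It consists of G and T, and suitable runs of G could fold into a quadruplex and reduce annealing. That would mainly weaken the starting signal, whereas a strong spot is being assumed. Any antibody binding to the DNA itself would appear in the DNA-only series, which is already included.

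Incomplete cleavage also seems unlikely. RNase H has some sequence preferences, but an unmodified 45-base-pair hybrid offers many cleavage sites, and thorough digestion in the recommended magnesium-containing buffer should leave fragments mostly too short to stay paired. Because digestion comes before spotting, neither the membrane nor UV crosslinking can shield the substrate.

The expected result, with high confidence, is a strong untreated signal that declines along the dilution series, and a digested sample at or near the DNA-only background. The run can go ahead as planned with RNase H as the only nuclease. The exposure series should be built around keeping the untreated dilutions unsaturated, ending with a longer exposure to compare the digested spots with the DNA alone.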